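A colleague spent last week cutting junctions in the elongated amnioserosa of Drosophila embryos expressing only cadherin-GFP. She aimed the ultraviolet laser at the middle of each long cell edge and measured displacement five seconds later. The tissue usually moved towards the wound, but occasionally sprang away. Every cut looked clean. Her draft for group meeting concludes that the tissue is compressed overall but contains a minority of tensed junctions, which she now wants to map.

Cadherin was her only label, so she could not see what lay under each cut. Amnioserosa cells are flat and overlapping, with nuclei often beneath junctions, and hitting one is associated with outward movement resembling tension. That link is only a correlation, but her outward cases should be called unexplained and possibly artefactual. She should repeat with histone-RFP, take stacks before and after firing, and deliberately cut over and away from nuclei, scoring hits blind to direction. Mapping is worthwhile only if outward movement persists when nuclei are spared.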